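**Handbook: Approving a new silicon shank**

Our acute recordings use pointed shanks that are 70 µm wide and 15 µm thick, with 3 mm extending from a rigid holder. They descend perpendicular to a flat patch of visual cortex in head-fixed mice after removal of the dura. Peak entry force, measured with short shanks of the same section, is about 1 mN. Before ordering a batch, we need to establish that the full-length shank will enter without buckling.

1. Review the target, because it determines how the tip is supported. On a rounded, mobile ganglion or nerve with its sheath intact, the tip can skate or the tissue can roll. That calls for an effective length factor of K = 2 and about eight times the bending stiffness. Our cortex is flat, stable and approached squarely, so use the usual fixed-pinned value, K = 0.7.

2. Calculate I = wt³/12 with t as the smaller dimension, because the shank bends in its weakest direction. Our section gives 1.97 × 10⁻²⁰ m⁴.

3. Calculate P = π²EI/(KL)² using the whole exposed length, because all of it is unsupported at first contact. With E = 169 GPa and L = 3 mm, P is about 7.4 mN.

4. Compare P with the entry force, allowing room because animals and fabricated dimensions vary. The margin is about sevenfold, so approve the design. Extra thickness would only displace more cortex.

5. Watch the first insertions while logging force, to confirm that the mounted shanks enter without bowing.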